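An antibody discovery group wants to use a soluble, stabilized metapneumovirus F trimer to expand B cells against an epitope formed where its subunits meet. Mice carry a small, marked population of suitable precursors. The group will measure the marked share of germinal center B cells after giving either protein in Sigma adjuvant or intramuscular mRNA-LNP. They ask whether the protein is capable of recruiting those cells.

Start with what produces a counted cell. A precursor must be present, meet its epitope in recognizable form, and compete successfully for entry. As a rough model:

Donor response ∝ precursor frequency × exposure to intact epitope × success after encounter.

The question concerns the last factor, but a zero can come from the middle one. Host germinal centers cannot separate these possibilities, because host cells can respond to other surfaces.

Nor does a shared injection site equalize exposure. With mRNA, cells make fresh antigen, whereas injected protein must survive delivery. Soluble HIV apex trimer in Sigma adjuvant can prime intraperitoneally yet scarcely at all intramuscularly. Structural loss is a possible, unproven reason, and F may behave differently.

It follows that the pilot needs both routes. Test capability with 10 μg of protein intraperitoneally, sampling spleens on days 8 and 13. Add that dose intramuscularly as a control, sampling draining nodes. Verify specificity with antigen and epitope-knockout probes. A specific response by either route establishes capability, while failure in muscle alone leaves it open.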